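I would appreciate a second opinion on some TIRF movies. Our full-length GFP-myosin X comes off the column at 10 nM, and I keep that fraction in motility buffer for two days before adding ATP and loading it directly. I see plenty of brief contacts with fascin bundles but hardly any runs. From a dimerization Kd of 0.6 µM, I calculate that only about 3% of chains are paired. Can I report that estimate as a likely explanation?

Yes, you can. An equilibrium estimate can undercount dimers when protein has just been diluted from a stock well above Kd, because existing pairs may persist through loading. Your sample sat at 10 nM for two days and entered the chamber at essentially that concentration, so there is no concentrated stock to supply extra pairs.

Use the standard calculation, M = (Kd/4)(√(1 + 8C/Kd) − 1). With C = 10 nM, free monomer M is about 9.7 nM. Report roughly 3% dimerization as a calculated value consistent with your scarce runs.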